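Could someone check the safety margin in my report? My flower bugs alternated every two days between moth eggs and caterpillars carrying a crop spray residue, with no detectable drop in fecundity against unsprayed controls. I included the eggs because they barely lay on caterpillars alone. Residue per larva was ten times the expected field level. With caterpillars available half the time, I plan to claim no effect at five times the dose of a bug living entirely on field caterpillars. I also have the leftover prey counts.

Your margin may be nearer 1.5 than five. You have assumed that bugs fresh from moth eggs eat caterpillars as eagerly as bugs that never get anything better. With rich food returning every other period, they can mostly go without, and may take only about a third as many.

Use margin = residue multiple × r × f. The fraction of time with caterpillars is f, and r is consumption per caterpillar period relative to that of bugs living on caterpillars. Provisionally, you have 10 × 0.3 × 0.5 = 1.5.

The evidence behind 0.3 is too slim for a safety claim, so get out those leftover counts. Correct them for predator deaths and for losses in dishes without bugs. Then divide by consumption in a caterpillar-only group offered equal numbers at field residue, running one for several cycles if necessary. Check the carcasses too, because the dose estimate assumes equally complete feeding.

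Claim only the margin that measured intake supports. For a worst case, test exclusive feeding on the high-residue larvae against clean larvae.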